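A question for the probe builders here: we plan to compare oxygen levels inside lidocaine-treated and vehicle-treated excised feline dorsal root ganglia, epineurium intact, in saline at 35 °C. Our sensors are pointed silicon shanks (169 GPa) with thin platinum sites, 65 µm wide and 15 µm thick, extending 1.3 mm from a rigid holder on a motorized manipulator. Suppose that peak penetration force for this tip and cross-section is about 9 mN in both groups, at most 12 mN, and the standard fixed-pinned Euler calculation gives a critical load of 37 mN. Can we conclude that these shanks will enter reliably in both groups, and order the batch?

Your 37 mN is correct for a fixed-pinned shank and is about three times the worst penetration force. Crushing is no concern, since 12 mN over this section is only 12 MPa, far below silicon's strength. The equal forces also give no reason to expect lidocaine to affect entry.

The margin, however, depends on the tissue holding the tip still sideways. If the tip can translate freely, the critical load falls about eightfold to 4.5 mN, half your typical penetration force. A sharp point may catch in the epineurium and stop skating, but the epineurium and ganglion can still move with it. To carry 12 mN, the shank needs lateral support on the order of the load divided by its length, roughly 7 to 9 N/m. Guessing an effective tissue modulus of 10 to 100 kPa and a loaded region 100 µm across gives about 1 to 10 N/m. Tension in the sheath could raise that, while rolling of a wet, rounded ganglion would lower it. The available support is thus comparable to the minimum required, and cannot be assumed to act as a pin.

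The same softness produces dimpling. Even at an axial stiffness of 10 to 20 N/m, reaching 9 mN indents the surface by about 0.5 to 0.9 mm, a large part of your 1.3 mm shank. Knowing the penetration force for this tip and cross-section does not show that a shank of this length can deliver it.

My tissue stiffnesses are guesses, but buckling before puncture remains a real risk across that plausible range, so the calculation does not establish reliable entry. Hold the batch order until a few full-length shanks have entered ganglia from both groups, in the actual mount at 35 °C, while you watch from the side for bowing and dimpling.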